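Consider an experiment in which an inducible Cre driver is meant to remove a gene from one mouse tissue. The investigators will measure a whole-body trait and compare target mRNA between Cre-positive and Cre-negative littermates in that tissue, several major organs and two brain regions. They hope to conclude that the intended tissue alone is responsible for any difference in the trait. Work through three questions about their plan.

**1. What would a hasty conclusion get wrong?**

It would treat unchanged mRNA in the sampled organs as evidence about the whole mouse. Small sites can go uncollected. Mice carrying the brown fat driver Ucp1-CreERT2 and the Ai9 reporter, for example, can show recombination in a small fraction of choroid plexus cells. Sampling striatum and hypothalamus does not test that tissue. Other drivers need their own check.

**2. Why does that signal appear, and does the cause change the plan?**

Cre activity in those cells is the likely explanation. Reporter background is also possible, as is trace activity sufficient only for a sensitive reporter. It is not established that a floxed target is deleted there, or that the signal depends on tamoxifen or affects physiology. The plan is the same under each explanation: disclose the site and test the allele you are studying.

**3. What should the investigators do?**

They should first cross their exact driver to Ai9, include Cre-negative and uninduced controls, and match the experiment's age, housing and induction. They should then inspect organs broadly, choroid plexus included, under a fluorescence stereomicroscope, section positive sites and name every extra one. This is a practical way to find candidates, without proven superiority to qPCR.

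Next comes genomic PCR for their recombined allele at those sites, using several tamoxifen-treated littermates of each genotype. Dissecting the intended tissue last avoids carryover. A dilution of recombined into unrecombined DNA must confirm detection below the reporter-positive fraction.

A Cre-dependent product shows deletion, which they should report while asking whether the gene acts there. Without one, they should report no detectable deletion and mention the fluorescence, whose cause a negative PCR cannot settle. If deletion at an extra site could explain the trait, they should try an independent driver or local deletion before crediting one tissue.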